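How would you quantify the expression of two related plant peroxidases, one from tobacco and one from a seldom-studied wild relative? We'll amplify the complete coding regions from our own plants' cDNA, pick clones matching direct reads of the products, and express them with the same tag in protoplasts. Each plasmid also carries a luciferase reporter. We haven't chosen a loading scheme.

Uneven transfection is what most people would raise, and your reporter already tracks it. An obscure homologue also brings to mind errors inherited from a lone database record. Rhesus lymphocryptovirus glycoprotein H, when synthesised from RefSeq, acquires a probable assembly error near residue 614 that spares the frame but removes a cysteine and sharply cuts expression. It takes an independent sequence to expose that.

For this to happen, a record has to supply the construct's sequence. Yours come from the plants themselves, so a database mistake has no way in. Go ahead with equal total protein and a twofold dilution series. Quantify unsaturated tag signals against a total protein stain, across independent transfections.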